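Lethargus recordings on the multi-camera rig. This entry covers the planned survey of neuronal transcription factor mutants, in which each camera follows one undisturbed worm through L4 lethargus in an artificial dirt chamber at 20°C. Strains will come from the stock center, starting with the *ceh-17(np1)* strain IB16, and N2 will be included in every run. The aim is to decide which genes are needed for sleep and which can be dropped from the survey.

The usual approach is to drop any mutant whose total quiescence matches N2, but that would wrongly discard *ceh-17*. The background of IB16 conceals a loss of quiescence that appears after outcrossing.

1. Test IB16 and N2 for *fln-2(ot611)* by allele-specific PCR, because IB16 carries this nonsense allele. It has not been shown to cause the masking, so its absence clears no strain.
2. Give every camera the same settings so that bouts are comparable. Take a frame every 2 seconds, and call movement below 1% of body size quiescence. Quiescent runs over 6 seconds are sleep bouts, and the rest are motion bouts.
3. Relate each sleep bout's length to that of the preceding motion bout, and compare strains. Wild type sleeps longer after longer activity, whereas the mutant shows no detectable lengthening even before outcrossing.
4. Backcross IB16 to wild type lacking *ot611*, keeping *np1* and removing *ot611*. This exposes the deficit whichever variant hides it.

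Keep *ceh-17* in the survey, and record wild type, IB16 and the outcrossed line in the same runs.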